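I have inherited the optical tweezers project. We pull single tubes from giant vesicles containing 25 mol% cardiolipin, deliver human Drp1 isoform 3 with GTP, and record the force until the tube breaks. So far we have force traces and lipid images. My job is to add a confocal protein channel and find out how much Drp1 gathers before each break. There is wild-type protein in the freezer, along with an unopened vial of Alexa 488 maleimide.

My first instinct is to label the cysteines, dilute with wild type and see whether tubes still break. But wild type could produce every break while my signal underreports the working scaffolds, and a force trace would never tell me. The probe has to prove itself alone.

That vial is a poor bet anyway. A tenfold excess for an hour at room temperature gives only about one dye per monomer, yet essentially eliminates lipid-stimulated GTPase activity. Gentler or site-specific labeling would have to pass the tests below.

1. I will prepare monomeric EGFP fusions at each end, or label with BODIPY-FL iodoacetamide, and check solubility and aggregation. BODIPY can spare stimulation but raises basal activity, possibly by aggregating. Either fusion can lose over half its activity. The N-terminal one may not bind, and the C-terminal one may be poorly soluble.

2. I will assay each candidate unmixed, with wild type in parallel, using 1 µM protein and 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂. Malachite green will track phosphate with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC). If the rate with lipid divided by the rate without is near one, that candidate is out. I will compare absolute rates too.

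3. I will leave the probe alone with tubes for ten minutes, wash, and confirm binding.

4. Only a candidate that passes both gets imaged. One workable recipe is 0.5 µM C-terminal fusion plus 0.5 µM unlabeled Drp1, in that buffer with 1 mM GTP at 25 °C.

5. From the lipid channel, I will compare the fraction cut with wild type at matched radii, and reduce the probe's share if cutting suffers. First I must rule out the tubes, since adaptor-free fission needs about 20 mol% cardiolipin, declines above a 200 nm radius and fails above 250 nm.

Other groups' findings conflict, especially about which end to tag, so my own assays will decide.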